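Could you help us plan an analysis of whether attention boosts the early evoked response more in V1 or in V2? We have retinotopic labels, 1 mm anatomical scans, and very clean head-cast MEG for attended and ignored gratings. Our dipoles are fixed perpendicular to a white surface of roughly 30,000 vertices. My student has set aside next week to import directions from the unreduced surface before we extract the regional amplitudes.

Orientation affects how signal is divided between neighboring areas, so spend that week on link vectors. Imported or patch-averaged white normals move only about 10°, beneath MEG's approximate 15° sensitivity, and are unlikely to improve fit. Links move about 25° and usually do.

1. Keep matching white (w) and pial (p) vertices during decimation.
2. Aim each white-surface dipole along (p − w)/‖p − w‖.
3. Recalculate lead fields and invert.
4. Since the evidence is still sparse, confirm that free energy beats your current model by over 3 before extracting V1 and V2 amplitudes.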